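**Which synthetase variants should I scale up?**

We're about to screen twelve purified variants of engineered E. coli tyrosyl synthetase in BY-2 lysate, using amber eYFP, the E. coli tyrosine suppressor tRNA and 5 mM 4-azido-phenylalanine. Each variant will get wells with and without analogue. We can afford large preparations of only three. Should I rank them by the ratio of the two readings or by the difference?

Rank them by how much each raises fluorescence over a reaction with no added synthetase. In BY-2 lysate, your tRNA and analogue give readthrough before any variant goes in. That background needs the analogue, so both of your proposed scores count it as enzyme activity, and a dead variant could look respectable.

1. Prepare 50 µl reactions in a 96-well plate with 5 nM reporter plasmid, 5 mM analogue and one fixed tRNA template concentration between 25 and 75 nM. Use a single lysate batch and tRNA preparation throughout.
2. Add each variant at the same concentration, between 1 and 5 µM. These wells give C.
3. Make wells from the same mix with storage buffer in place of enzyme. These give H.
4. Keep your no-analogue wells, and add amber-free eYFP (R) and a template-free blank to every plate.
5. Incubate for 48 hours at 25 °C, 75% humidity and 500 rpm. Read at 485 nm excitation and 528 nm emission, and subtract the blank.
6. Score each variant as (C − H)/R, and repeat with fresh mixes.

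Subtracting a shared H won't reorder the variants on a plate. It tells you which of them do anything measurable, and whether you are about to pick three winners from scatter around the background. If H turns out to be at blank level, your difference score is adequate.

Don't discard a variant just because it ties with H. When both signals are near R, even a good enzyme has little room to show a gain. Titrate the tied variants from zero, and in that crowded situation try less analogue or tRNA first, measuring H again under each new condition.

Then scale up the three variants with the largest reproducible gains under the same conditions.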